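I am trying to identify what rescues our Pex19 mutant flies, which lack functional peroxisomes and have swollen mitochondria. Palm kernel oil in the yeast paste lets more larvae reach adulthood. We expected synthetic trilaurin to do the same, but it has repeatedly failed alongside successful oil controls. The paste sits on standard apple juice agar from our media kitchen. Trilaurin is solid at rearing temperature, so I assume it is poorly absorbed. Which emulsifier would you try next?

Leave delivery as it is for one more experiment, since a high melting point does not establish poor absorption. First ask the kitchen whether the agar contains nipagin, also listed as Tegosept or methylparaben. This common antifungal can injure mitochondria. Together with a mildly harmful synthetic preparation, it may cancel the entire rescue while the natural oil still works. Having it in every plate is no protection, because it need not affect every treatment equally.

Start by checking all the recipes, including the paste and the egg collection plates, for additives that could stress mitochondria.

If nipagin is present, pour fresh agar with and without it, and keep it out of the paste. On each agar, offer plain paste, trilaurin paste and palm kernel oil paste at your existing doses. Plain paste on nipagin-free agar is essential, because it shows what omission does alone.

Run mutants and healthy flies of matching background on all six diets. For each condition, seed at least five independent plates with 25 first-instar larvae apiece, and let the spread between plates decide whether you need more. Count adults and log microbial growth. Watch for even slightly lower survival in healthy flies given trilaurin, which would suggest that the preparation carries a cost.

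Next calculate the following from mutant survival, with a confidence interval that treats plates as replicates:

Masking = (trilaurin − plain) without nipagin − (trilaurin − plain) with nipagin.

A clearly positive value supports masking. If trilaurin outperforms plain paste without nipagin, report it as sufficient under those conditions, and see how close it comes to the oil before crediting it with the whole effect. Equal gains in all groups indicate only general preservative toxicity. Continued failure is your cue to investigate purity, dose, lipid combinations and uptake, including emulsifiers.

Support for this effect is limited to survival in a single mutant. Even if you find it, leave the mechanism open, since impurities or microbes could contribute.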